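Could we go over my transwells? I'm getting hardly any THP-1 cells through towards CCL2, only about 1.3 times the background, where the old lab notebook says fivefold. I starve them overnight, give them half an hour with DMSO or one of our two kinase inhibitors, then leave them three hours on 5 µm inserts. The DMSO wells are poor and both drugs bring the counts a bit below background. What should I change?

I'd drop the overnight starvation first, since it can leave THP-1 cells stressed and sluggish. Try one to two hours in RPMI with 0.5% BSA, and set the inhibitors aside until the controls work. These are the suspects, in order.

1. The cells may be in poor condition or have lost CCR2, which can follow overgrowth or long culture. Keep them at 0.2 to 0.8 million per ml, with viability above 90% at loading, and thaw an early vial now.
2. The CCL2 may be weak or at the wrong dose. Use a fresh aliquot stored with BSA and try 1, 10, 30 and 100 ng/ml, because the response is bell-shaped.
3. The DMSO may be too high. Work out the final percentage and keep it at 0.1% or less, matched in both chambers.
4. Background or counting may be hiding the response. Use the same serum-free BSA medium on both sides, and count cells in the lower well, since most THP-1 cells drop off the membrane.

One plate should separate these. Compare overnight and short starvation, each with and without DMSO, against buffer or fresh CCL2 at 30 ng/ml. That takes 16 inserts in duplicate, leaving eight for the other three doses and a 10% serum control on briefly starved cells. For 6.5 mm inserts, load 200,000 cells in 100 µl over 600 µl and check for trapped bubbles. Your pore size and three hours are fine.

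Migration towards serum alone points to CCL2 or CCR2, so stain for the receptor or try a new chemokine lot. If nothing attracts them, switch to the fresh thaw. Compare raw counts with the notebook too, to see whether the signal fell or the background rose.

The dip below background could reflect reduced basal motility or toxicity. Once you have at least a threefold response, retest each drug with and without CCL2, alongside a viability check.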